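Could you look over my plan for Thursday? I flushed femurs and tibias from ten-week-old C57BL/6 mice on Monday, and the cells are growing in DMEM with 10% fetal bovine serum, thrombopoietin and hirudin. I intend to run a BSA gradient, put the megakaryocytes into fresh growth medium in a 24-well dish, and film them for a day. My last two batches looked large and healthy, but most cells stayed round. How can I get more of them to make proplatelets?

The change to make is in the medium you use after the gradient: leave out the serum. Megakaryocytes need repeated endomitotic cycles to mature, yet they extend proplatelets almost only in G1. Fresh growth medium encourages further cycling, whereas starvation seems to keep them in the productive phase.

1. Let the culture finish its three to four days in 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin. Starving it ahead of time could cost you ploidy.
2. On Thursday, run the gradient and gently wash the enriched cells without serum.
3. Resuspend them at once in prewarmed, serum-free DMEM. This works without hirudin, even though marrow cells usually need it when serum is present. The value of thrombopoietin at this stage is unsettled, so match it across conditions and try both additives in spare wells.
4. Plate a portion in complete medium too. Other labs have had mixed results, and the supporting evidence comes from one group, so repeat this split with at least three independent preparations.
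5. Take hourly images for 24 hours and report 100 × proplatelet-bearing megakaryocytes / all megakaryocytes.
6. Record viability and absolute numbers, because losing round cells would mimic an improvement. Verify that the extensions are beaded and rich in tubulin.
7. Fix spare wells to see whether starvation has taken effect. Look for brighter cyclin D1 at three hours and more cells with clustered, pericentrin-positive centrosomes at four. Ki67 may rise, so do not wait for it to disappear.

Expect smaller, more numerous tips in starved cells. Retain the serum wells for any questions about shape, cell cycle control or stimulants that starvation might mask. If a later experiment requires serum throughout, try 50 nM palbociclib against vehicle. Adding it to starved cells has no established advantage.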